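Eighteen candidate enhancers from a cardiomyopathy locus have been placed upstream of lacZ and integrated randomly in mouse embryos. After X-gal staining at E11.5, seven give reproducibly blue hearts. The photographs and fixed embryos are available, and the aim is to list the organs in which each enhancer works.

A recorded positive requires both that cells make blue product and that someone sees it and names the right organ. The liver is coloured by blood and sits directly under the heart, so its stain can plausibly go unnoticed or be credited to its neighbour. How often is unknown.

It follows that heart-only and heart-plus-liver embryos can look equally clear. Doubt therefore cannot guide sampling, and a liver negative requires an internal view. Section all eighteen constructs, starting with the seven heart positives.

That view is informative only if the product survives. Since xylene can dissolve it, omit xylene throughout. From 70% ethanol, use 20-minute baths of 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0.

Cut both organs at 5 µm. Find the blue without counterstain, and identify tissue with haematoxylin and eosin. Retained heart stain checks preservation, while a nontransgenic embryo shows background.

Finally, insertion sites can create patterns of their own. Require stained liver cells on at least two sections in each of three independent embryos.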